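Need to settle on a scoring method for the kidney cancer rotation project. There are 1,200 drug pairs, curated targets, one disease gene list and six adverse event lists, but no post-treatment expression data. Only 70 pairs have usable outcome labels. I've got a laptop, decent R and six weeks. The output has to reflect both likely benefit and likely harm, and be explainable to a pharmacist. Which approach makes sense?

I'd use network propagation followed by enrichment, with separate benefit and harm scores. Scoring needs no expression data or training. Plain proximity can get harm backwards, because synergistic pairs without warnings tend to lie closer than antagonistic pairs with warnings to both disease and toxicity genes.

- Build the network in igraph from STRING edges above 0.4, keeping the largest connected component.
- Run a random walk with restart (probability 0.5) from each pair's pooled targets. Rank the non-seed genes and keep those above the curve's elbow.
- For benefit, take the disease list's normalized enrichment score from fgsea (scoreType = "pos", sets of 5 to 500 genes).
- For harm, report all six adverse event enrichment scores, checking each one's direction. Cardiotoxicity and neurotoxicity can still run backwards, so check their overlap with disease genes.

Allow two weeks for data cleaning, two for scoring and two for evaluation and writing. Choose lists and thresholds only within cross-validation training folds, then compare AUROC with a simple target-count baseline, expecting wide intervals with 70 labels. Check specificity too, since many adverse pairs can slip through, and the pattern may not hold beyond kinase inhibitors and taxanes.

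For a second view of benefit, try complementary exposure: both drugs close to disease genes (z below -2 against 1,000 size- and degree-matched sets), with targets in separate neighborhoods. If neither beats the baseline, use pathway coverage plus overlapping label toxicities. Machine learning becomes attractive with several hundred labels.

Give the pharmacist one row per pair showing benefit rank, main toxicity and the genes responsible. Add a CYP3A4 and QT check, since network scores won't reliably catch those interactions.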